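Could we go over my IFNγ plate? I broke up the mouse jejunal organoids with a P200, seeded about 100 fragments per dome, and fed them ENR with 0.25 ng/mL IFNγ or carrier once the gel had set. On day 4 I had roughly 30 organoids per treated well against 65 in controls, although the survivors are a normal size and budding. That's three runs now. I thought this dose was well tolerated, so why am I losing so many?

My best bet is timing. Freshly broken fragments are wounded, so even 0.25 ng/mL, which recovered organoids tolerate, can stop them getting started. Normal survivors fit that early loss. About 90 minutes of recovery can be enough, but just letting the gel set may not be.

Next run, seed one suspension and add IFNγ either immediately or, for a comfortable margin, after 24 hours in plain ENR, with matched carrier wells. Count the same domes daily, comparing after equal exposure. If the delayed arm holds its numbers, adopt that schedule. Keep exposure to about four days, since longer can deplete stem cells. Pipetting less also helps, since larger fragments recover better.

If both arms drop, your stock may be more potent than the one behind that dose, so allow 48 hours of recovery and titrate from 0.025 to 0.25 ng/mL.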